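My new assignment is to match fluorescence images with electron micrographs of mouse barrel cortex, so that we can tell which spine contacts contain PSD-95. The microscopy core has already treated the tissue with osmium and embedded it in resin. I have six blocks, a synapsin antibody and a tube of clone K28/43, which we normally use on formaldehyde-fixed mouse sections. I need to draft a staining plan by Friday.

The osmium changes my choice of antibody. Although K28/43 is reliable in our ordinary mouse blocks, it gives dense nonspecific labeling after osmium, so I could call contacts positive by chance overlap. The same clone loses nearly all specific signal in autopsy cortex while certain siblings keep working. Whenever processing or tissue history changes, I need to screen the family again on that exact material.

First, I'll request K28/38, K28/74, K28/86 and K28/91, which work after osmium. If they disappoint, I'll ask about archived siblings. Blot results won't predict success here. Removing resin would damage the ultrastructure we want to see, and preparing new blocks with weaker fixation could compromise other targets.

Four candidates can go straight onto brain. If the search grows to dozens, I'll transfect about half of a COS-1 culture with PSD-95 and a marker, pellet it three days later, and process it like our blocks, osmium included. I'll stain 400 nm sections in 96-well plates, rate selectivity for marked cells from 0 to 4, and keep those rated 2 or higher. That will discard a few usable clones and pass some poor ones.

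The deciding test is a titration on serial 70 nm sections from several of these animals. I'll co-stain for synapsin and with an independent PSD-95 antibody, checking that both tolerate this processing. Believable puncta should usually appear in at least two consecutive sections, face presynaptic label, and be absent from nuclei and inhibitory synapses. Any lipofuscin gets excluded.

Next I'll define synapses using the reference marker and count those each candidate detects. Dividing by volume gives sensitivity, and dividing by the candidate's total puncta gives specificity. The clone with the best balance goes on all six blocks. If some region seems short of labeled synapses, I'll repeat it with another working clone before offering a biological explanation.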